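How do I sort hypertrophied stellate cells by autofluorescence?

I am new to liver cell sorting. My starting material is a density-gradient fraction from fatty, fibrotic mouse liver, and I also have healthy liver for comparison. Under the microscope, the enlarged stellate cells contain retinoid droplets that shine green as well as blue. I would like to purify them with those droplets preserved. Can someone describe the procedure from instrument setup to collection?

**Best answer:** The crucial setting is an upper limit on side scatter. Droplets scatter light, so the most granular green events seem ideal. However, most come out opaque, with fluorescence filling the cytoplasm instead of discrete droplets. Rerunning them for fluorescence purity will not reveal this.

1. Fit a 100 µm nozzle and run at about 25 psi. Remove debris on logarithmic forward and side scatter, then exclude doublets. A SYTO16-stained aliquot helps locate an unclear cell cloud.
2. Plot logarithmic green fluorescence (488 nm excitation, about 513/26 emission) against **linear** side scatter, which spreads the bands apart. If possible, take scatter from the 561 nm laser to avoid any contribution from fluorescence excited at 488 nm.
3. Place the green threshold above both healthy-liver cells and the dim population.
4. Split the bright cloud into medium and high scatter bands, and sort a sample of each.
5. Using phase contrast and green fluorescence, classify 100–200 cells per band as intact, opaque or non-fluorescent. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.
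6. **Draw the ceiling where opaque cells start to predominate, and collect the medium band.** Try lowering it if too many remain.
7. For N intact cells, sort at least N/(f × r) events, where r is your measured recovery. Only about half will be intact, so allow two to three times N before handling losses.
8. Recheck the collected cells and use them that day, since the opaque share grows in culture. Choose visibly intact ones for single-cell work. Bulk samples will contain some opaque cells.

Support for this comes from one diet model and one sorter, and preparations differ considerably, so establish your own boundary without copying channel values. Whether opaque cells are dead or damaged by sorting is unproven. For quiescent stellate cells, use blue fluorescence under 405 nm excitation instead.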